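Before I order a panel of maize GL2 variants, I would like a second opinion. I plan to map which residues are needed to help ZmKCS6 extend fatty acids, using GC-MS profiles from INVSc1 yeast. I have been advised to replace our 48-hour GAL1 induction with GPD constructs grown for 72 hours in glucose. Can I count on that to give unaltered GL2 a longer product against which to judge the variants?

Yes. Under that regime, ZmKCS6 with GL2 makes 30:0 in INVSc1, and it does so in diploid BY4743 too. Your current protocol gives about twice the very long chain fatty acids but nothing past the host's 28:0. Normal GL2 and a variant unable to support extension would therefore have the same longest product, leaving you nothing to map.

Take the advice whole. It works regardless of whether the promoter, the sugar or the added day is responsible. Put ZmKCS6 and each GL2 version behind GPD on high-copy plasmids, keep the host's own elongase intact, and grow at 30°C in selective glucose medium for 72 hours. Use 30:0 as your benchmark, rather than the 34 carbons found in maize.

In each batch, run the unaltered pair, empty vectors and each gene alone, plus a spare extract spiked with a trace of 30:0 to verify detection. Score total amount separately from chain length. Go ahead and order the panel for GPD vectors, and shortlist the residues whose variants still accumulate as protein but lose 30:0.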